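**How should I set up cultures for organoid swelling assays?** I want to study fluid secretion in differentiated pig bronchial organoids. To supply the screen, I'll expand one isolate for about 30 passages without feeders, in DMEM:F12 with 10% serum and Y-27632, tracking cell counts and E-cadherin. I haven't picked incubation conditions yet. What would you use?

**Best answer:** Everything you track describes multiplying cells, whereas your assay needs a finished tissue. Early indicators tend to be optimistic, since later requirements can fail without disturbing them. Immunologists meet this when B cells show a brisk first signal to the cytokine IL-13, although a clipped form of its receptor blunts the eventual response.

Your counts and staining are that first signal, and intact organoids are the response. You could approve months of culture and have nothing left to swell. In these cells the known hazard is prolonged growth at ambient oxygen. The flasks look normal, but late-passage organoids disintegrate, and neither low oxygen nor Y-27632 rescues them at that stage. The mechanism hasn't been identified.

From the day of isolation, use 2% O₂, 5% CO₂ and balance nitrogen at 37 °C, with 10 µM Y-27632. That oxygen level is a working value, not a proven optimum. Move to ambient oxygen for differentiation, leave the inhibitor in, and confirm that passage 30 organoids hold together before starting the screen.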